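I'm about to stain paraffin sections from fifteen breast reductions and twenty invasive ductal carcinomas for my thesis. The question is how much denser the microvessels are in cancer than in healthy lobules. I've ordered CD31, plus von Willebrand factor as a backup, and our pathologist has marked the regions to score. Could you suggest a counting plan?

Add CD36. Most healthy lobular capillaries can express it while both your markers remain undetectable. Carcinoma vessels carry CD31 and mostly lack CD36, so your panel could exaggerate the increase.

Co-stain CD36 and CD31 in separate channels throughout. Exclude adipocytes, and validate CD36-only structures by single-file red cells, laminin sheaths, and connections to CD31-positive vessels. Within each anatomical compartment, count vessels bearing either marker once and divide by area.

Reports differ between laboratories, so check what fraction of each group's vessels is CD36-only.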